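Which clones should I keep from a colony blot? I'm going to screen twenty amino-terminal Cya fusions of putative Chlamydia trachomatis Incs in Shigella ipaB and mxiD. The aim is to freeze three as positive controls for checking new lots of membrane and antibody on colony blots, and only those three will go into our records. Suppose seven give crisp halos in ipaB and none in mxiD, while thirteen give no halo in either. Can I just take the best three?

Yes, take the best three. A halo around the constitutively secreting ipaB strain, with none around the secretion-deficient mxiD strain, is enough to show that Shigella recognizes a type III signal in that fusion.

Colony blots cause trouble when someone reads a missing halo as a missing signal. Most amino-terminal Inc fusions that lack a halo are still secreted in liquid culture, so anyone reporting negatives or counting how many candidates carry signals has to retest those fusions in broth in both strains.

You are only choosing three controls, and you will record nothing about the rest. Even if all thirteen were secreted in broth, your choice would be the same. A control for new membrane and antibody lots has to give a good halo on a colony blot, and you would have seven that do, so liquid cultures would add nothing to this job.

Pick the three with the clearest ipaB halos and the cleanest mxiD partners, and freeze each as a matched pair of strains.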